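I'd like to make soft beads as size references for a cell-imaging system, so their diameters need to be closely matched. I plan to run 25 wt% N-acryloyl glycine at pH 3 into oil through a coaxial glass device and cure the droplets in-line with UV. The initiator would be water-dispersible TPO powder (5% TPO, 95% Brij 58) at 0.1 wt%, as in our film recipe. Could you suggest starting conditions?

Cut the powder to 0.001 wt% before anything else. The film loading gives beads with a diameter coefficient of variation (CV) above 50%, probably because the powder's surfactant disturbs droplet formation. A hundredth as much still converts over 90% of your monomer in about 20 minutes of UV. With the aqueous phase at 60 µL/h and the oil at 2400–3600 µL/h, expect a CV near 5%. Inspect the first beads, and if they look undercured, give them longer under the lamp before you add any initiator.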